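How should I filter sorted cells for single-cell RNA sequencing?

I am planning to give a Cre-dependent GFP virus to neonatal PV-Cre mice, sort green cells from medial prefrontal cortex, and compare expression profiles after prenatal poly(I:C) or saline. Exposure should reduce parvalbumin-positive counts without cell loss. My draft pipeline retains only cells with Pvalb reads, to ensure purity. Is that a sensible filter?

That filter would delete the cells you most want to sequence. Prenatal poly(I:C) leaves additional neurons in this region with Cre but no detectable parvalbumin message or protein. Your virus can legitimately turn them green. Sequencing dropout will add still more zeros.

Establish what is targetable in tissue before booking the sorter. At the age you will inject, section about three brains per condition. Run a Cre antibody with a parvalbumin antibody, and on other sections with a Pvalb probe. Unchanged Cre-positive numbers, with a higher percentage lacking parvalbumin in exposed pups, support your design. If Cre-positive numbers shrink with the marker, try earlier delivery or a permanent lineage tag.

Assuming Cre is maintained, do a small trial injection. Giving a rapidly expressing vector without delay is a reasonable option. Injected Cre-negative littermates will tell you how much green signal is leak.

Then drop the Pvalb requirement. Retain all GFP-positive cells that pass ordinary quality checks, classify them afterward, and take the rise in the Pvalb-negative fraction over saline as your exposure effect.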